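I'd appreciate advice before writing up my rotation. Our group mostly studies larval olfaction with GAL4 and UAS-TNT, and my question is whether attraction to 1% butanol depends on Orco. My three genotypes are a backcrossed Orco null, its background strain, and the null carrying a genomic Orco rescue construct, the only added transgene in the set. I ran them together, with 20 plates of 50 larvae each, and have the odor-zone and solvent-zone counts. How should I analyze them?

A hasty claim from a larval attraction assay can blame the targeted cells for a defect that came with the silencing stock. This arises with active UAS-TNT, which can apparently lower attraction without a driver, and it calls for driverless controls and a dose at which they behave normally. None of your larvae carries UAS-TNT, so you have no reason to add those crosses or change your concentration. Go ahead with the ordinary mutant and rescue analysis.

1. Calculate each plate's preference as (odor count − solvent count)/(odor count + solvent count), and treat plates as replicates.

2. Plot the values and confirm that the background strain is attracted.

3. Run a one-way ANOVA across genotypes, followed by Tukey comparisons with confidence intervals, provided the spreads are reasonably similar.

4. Conclude that Orco contributes if the null falls below the background strain and the rescue restores attraction.

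Also report the null's own mean and interval, since any remaining attraction points to an Orco-independent route. Limit your wording to 1% butanol.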